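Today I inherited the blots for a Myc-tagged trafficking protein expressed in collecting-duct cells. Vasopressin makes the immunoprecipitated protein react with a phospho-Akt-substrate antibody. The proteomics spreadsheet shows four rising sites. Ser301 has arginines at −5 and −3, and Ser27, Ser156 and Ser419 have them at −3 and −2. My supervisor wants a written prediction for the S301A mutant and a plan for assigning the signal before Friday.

My prediction is that S301A will still show a vasopressin-induced band. It is tempting to give Ser301 the whole signal because it alone matches the datasheet, but a missing −5 arginine does not exclude recognition. That leaves three other plausible contributors. The band may weaken, though I cannot get a percentage from the motifs. Support for this prediction is thin, so I need to measure it.

After checking the spreadsheet for coverage gaps, I will make each single mutant and build combinations up to the quadruple. Every construct gets a vehicle lane and a vasopressin lane. I will normalize phospho-signal to recovered Myc, subtract vehicle from stimulated, and divide by the corresponding wild-type difference.

I expect induction to vanish only with several substitutions together. Once it does, I will check that the mutant still functions and put back individual serines to see which restore detection. Site-specific antibodies, each validated on its mutant, can then confirm the endogenous sites. The kinase will need its own inhibitor experiments, whatever the antibody's label says.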